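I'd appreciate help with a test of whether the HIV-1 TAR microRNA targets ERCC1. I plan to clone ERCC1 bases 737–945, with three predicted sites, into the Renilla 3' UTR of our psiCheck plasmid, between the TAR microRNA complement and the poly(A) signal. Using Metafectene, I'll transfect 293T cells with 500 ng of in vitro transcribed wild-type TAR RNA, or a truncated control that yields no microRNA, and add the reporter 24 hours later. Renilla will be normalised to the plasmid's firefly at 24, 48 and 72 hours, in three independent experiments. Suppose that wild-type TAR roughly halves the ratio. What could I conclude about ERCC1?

Let's draw the transcript: Renilla, the TAR microRNA complement, the ERCC1 fragment, then poly(A). We have two kinds of target on one message, and silencing through either lowers the same signal.

Now we compare their strengths. Taking TAR as about 60 nucleotides, 500 ng is roughly 25 pmol, or millions of molecules per cell. Even poor delivery and processing could supply ample microRNA. A perfect complement allows Ago2 to cleave transcripts repeatedly, readily halving expression or better. Partially matched sites act more slowly and typically give roughly 10 to 40 percent repression. The complement alone can therefore explain our whole effect, and the truncated control can't distinguish the two because it removes silencing through both.

Could the hairpin also disturb translation generally, perhaps through PKR? Firefly normalisation should remove much of that, so it is the lesser concern.

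We could conclude nothing about ERCC1 from this halving, which we'd expect even if its sites were inert. We should remove the TAR complement and compare the ERCC1 fragment with a version mutated in all three seed matches, alongside empty vector and a separate complement-only positive control. Repression lost on mutation would support direct targeting, which we'd then check against endogenous ERCC1 protein.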